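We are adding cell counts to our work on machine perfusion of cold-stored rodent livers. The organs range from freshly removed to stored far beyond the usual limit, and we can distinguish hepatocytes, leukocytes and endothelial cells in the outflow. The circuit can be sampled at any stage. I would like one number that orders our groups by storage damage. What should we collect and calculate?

Use the hepatocyte share of the perfusate that has accumulated over the entire recirculation. The earliest outflow is tempting, since it ought to contain whatever storage loosened, yet the worst livers can score far below moderately injured ones there. Their intact hepatocytes appear later. Whether the damaged cells burst during storage or need sustained flow to detach remains unsettled.

For rat livers at 21 °C, set aside the first 100 ml and circulate about 400 ml for three hours, with matching times and pressure limits for every organ. Collect the well-mixed fluid before rinsing the liver. Spin at 200 g and stain within the hour. Your number is the percentage of whole nucleated cells that are ASGR1-positive, CD45-negative and SE1-negative. List cell totals beside it, as these decline with damage.

The score rests on sparse rat data and cannot certify an individual organ. If your species or protocol differs, first examine initial, recirculated and final-flush samples from fresh, moderately injured and severely injured livers. Adopt a fraction that puts all three in the right order.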